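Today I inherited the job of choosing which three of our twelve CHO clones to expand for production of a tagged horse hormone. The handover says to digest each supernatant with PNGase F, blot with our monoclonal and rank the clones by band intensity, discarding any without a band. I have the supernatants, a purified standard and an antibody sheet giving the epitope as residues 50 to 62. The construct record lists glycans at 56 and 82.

The ranking only works if intensity still reflects amount after digestion. Laying the two records side by side, I see that glycan 56 is in the middle of the epitope. PNGase F will change that asparagine to aspartate, so I could get twelve empty lanes and discard excellent producers. Worse, an incompletely digested sample might rank first because it retains some unaltered epitope. Even a claim of glycan independence would not rule this out.

I cannot be sure this antibody will fail, since the precedent is slim. I will test the standard first, running equal amounts untreated, EndoH-treated and PNGase F-treated. Each gets a protein stain, a monoclonal blot and a tag blot, with enzyme alone alongside.

If the stain and tag persist while the monoclonal signal drops, I will rank by tag signal against a dilution series of identically digested standard. EndoH might preserve monoclonal binding by sparing the asparagine, but it will hardly sharpen bands carrying mostly complex glycans. All twelve clones stay in culture until this is settled.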